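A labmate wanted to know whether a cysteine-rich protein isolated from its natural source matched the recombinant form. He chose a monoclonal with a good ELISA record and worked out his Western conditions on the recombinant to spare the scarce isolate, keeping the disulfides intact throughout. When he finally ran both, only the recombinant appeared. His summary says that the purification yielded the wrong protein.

That conclusion is premature, because these conditions were never shown to detect the natural protein. An antibody can treat the two forms differently. With the peanut allergen Ara h 2, monoclonal 1C4 binds recombinant protein regardless of reduction, yet can miss the protein from roasted peanuts altogether until it is reduced. ELISA success and a high disulfide count do not tell you which buffer to use.

He should split each preparation into SDS sample buffer with and without 75 mM DTT, heat at 95 °C for 10 minutes, and run 2 µg per lane with the two treatments spaced apart. One gel goes to the monoclonal blot and a duplicate to Coomassie. A further blot with a polyclonal reagent is worthwhile if he has one.

He should adopt the treatment that reveals the natural isolate. A correctly sized band after reduction supports identity despite the earlier blank. If only the stain and polyclonal succeed, epitope recognition is the first suspect. The peanut evidence covers just one antibody, and others need their target's disulfides intact, so both treatments belong on his gel.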